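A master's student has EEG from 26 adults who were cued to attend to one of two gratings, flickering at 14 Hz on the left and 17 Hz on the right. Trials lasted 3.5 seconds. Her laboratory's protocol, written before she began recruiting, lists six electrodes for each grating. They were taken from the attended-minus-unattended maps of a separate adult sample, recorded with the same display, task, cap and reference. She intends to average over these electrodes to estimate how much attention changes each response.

**Question 1. When can a small electrode set miss an attention effect, and is that a concern here?**

It can miss the effect when it was chosen for the strength of the flicker response. That choice assumes attention simply scales a fixed scalp pattern, even if conditions were pooled during selection. The response may peak contralaterally while attention acts ipsilaterally, so an effect of unknown location needs a whole-scalp cluster-based permutation test.

Her electrodes came from maps of the attention difference itself, in independent and comparable data. The effect has already been located, and she should use the list as planned.

**Question 2. How should she calculate and test the effect?**

She should first remove contaminated trials and drop the opening 0.5 seconds. This leaves three seconds, containing 42 and 51 complete cycles of the two tags. She then detrends each segment and takes its Fourier transform.

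For each participant, grating, condition and listed electrode, she computes evoked power as |mean(F)|², with F being the trials' complex coefficients at that grating's frequency. She takes square roots to obtain amplitudes and averages them over the six electrodes. The left grating counts as attended on cue-left trials and unattended on cue-right trials, and the reverse holds for the right grating.

Finally, she compares attended amplitude A with unattended amplitude U in a paired t-test for each grating, using .025 as the threshold to allow for two tests. She reports the mean of (A − U)/(A + U) with its confidence interval.

**Question 3. Does choosing these electrodes inflate her estimate?**

It does not. Inflation arises when the same noise helps both to select the electrodes and to measure the effect, and none of her participants contributed to the selection. She should keep the list fixed even if another site looks better in her own maps. Her estimate will describe that scalp region, without identifying a cortical source.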